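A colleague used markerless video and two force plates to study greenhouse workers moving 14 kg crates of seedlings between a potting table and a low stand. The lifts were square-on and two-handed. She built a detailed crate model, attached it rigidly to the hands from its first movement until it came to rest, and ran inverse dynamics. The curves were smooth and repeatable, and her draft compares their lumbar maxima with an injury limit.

That comparison should wait. A crate can start moving while the table still supports part of it, yet the attached model loads the hands fully at once. Detailed geometry does not fix this, and a systematic error repeats nicely. Transfer peaks may be overstated by up to about a quarter, appearing too soon at pickup and too late at placement.

She should split each handling phase into four equal parts and treat the peaks in the first and last as unconfirmed. Next she should plot the vertical pelvis residual, the force added artificially to balance the model. Its maximum should be under 5% of the maximum net external force. Its root-mean-square value can pass the equivalent test despite a serious spike.

Before using the injury limit, she needs trials with six-axis handle sensors, applying their loads in laboratory coordinates with the crate model removed. Those trials will also show whether her setup has this bias, on which laboratories disagree. She should neither subtract a fixed percentage nor report the more trustworthy mid-phase load as the maximum.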